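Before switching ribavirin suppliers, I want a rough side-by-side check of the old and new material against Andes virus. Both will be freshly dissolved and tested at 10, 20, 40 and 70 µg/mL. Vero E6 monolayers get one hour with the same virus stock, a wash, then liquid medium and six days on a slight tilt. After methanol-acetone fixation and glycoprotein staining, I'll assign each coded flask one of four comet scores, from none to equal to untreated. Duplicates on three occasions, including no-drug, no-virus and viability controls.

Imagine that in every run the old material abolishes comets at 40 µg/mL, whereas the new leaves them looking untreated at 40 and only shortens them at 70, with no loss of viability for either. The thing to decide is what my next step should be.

My first thought is that comet assays grew up around viruses such as vaccinia, which spread quickly and leave visible damage. They rely on released virus drifting through liquid medium and infecting an intact monolayer downstream. Andes virus is slow and barely cytopathic, but six days and glycoprotein staining allow for that. Since the untreated flasks make comets and the old ribavirin abolishes them, the assay evidently has the properties it needs here.

I do wonder whether four visual grades track infectious output well enough. They could misplace an absolute inhibitory concentration, since comets may vanish while some virus is still being made. But both materials are judged on the same scale, with the same cells and virus stock. Coarse scoring might turn a small difference into one grade near a boundary. It would hardly give opposite ends of the scale at 40 µg/mL in coded flasks on three occasions, with the new material still falling short at 70. Unchanged viability also makes it unlikely that the old material only looks better because it kills cells.

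Since 70 µg/mL of the new does less than 40 of the old, the new behaves as though it has less than about 60% of the old material's potency. Dissolved ribavirin is the same molecule whoever supplies it, and it is very water-soluble, so crystal form or a little moisture would not explain that gap. I would suspect its content or identity, or a repeated preparation error.

I would hold off switching and treat the difference as real. My next step would be to check the label, certificate and weighing calculations, then have both powders and their freshly made solutions assayed by HPLC against a ribavirin reference standard, with mass spectrometry or NMR for identity. That would show which material is off specification and give me evidence for the supplier. I would keep using the old stock meanwhile, and run a virus yield assay only if the chemistry matches.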